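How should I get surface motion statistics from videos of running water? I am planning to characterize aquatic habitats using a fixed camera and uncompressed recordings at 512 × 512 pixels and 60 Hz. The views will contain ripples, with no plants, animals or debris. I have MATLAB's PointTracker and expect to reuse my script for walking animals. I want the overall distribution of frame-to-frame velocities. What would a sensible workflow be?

Your velocities will come from matching small patches of brightness between consecutive frames. On an animal, a patch belongs to a lasting object. In your videos it will be a shifting pattern of ripples and reflections, so what you measure is image motion, which need not equal the current.

The Kanade-Lucas-Tomasi algorithm in PointTracker has a known practical difficulty with this footage. At the usual 31 × 31 window and three pyramid levels, it makes large jumps that do not correspond to real movement. If your script also requires a forward-backward error below 0.25 pixels, expect it to discard most tracks. You could end up with spurious spikes or hardly any data.

Here is the workflow I would use.

1. Change BlockSize to [129 129] and NumPyramidLevels to 1. This is the main fix. It takes longer to run, but the pair of changes reduces false jumps. Make both, since the benefit could come from either.
2. Raise MaxBidirectionalError to 8. This is how far, in pixels, a point may miss its origin when tracked forward and back. Eight is a practical value, with no demonstrated advantage over intermediate ones. More tracks survive, but their accuracy does not improve.
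3. Seed points with detectMinEigenFeatures on many different frames.
4. From each seed frame, track 32 frames ahead and 32 frames back, then join the halves chronologically.
5. Difference the positions, v(t) = x(t+1) − x(t), and pool the values to get your distribution in pixels per frame.
6. State which tracks you kept, including whether they had to last the whole span. Keeping only complete, filtered tracks can substantially narrow the distribution and thin its tails in insect videos, and water might behave similarly.

Your planned recordings match the conditions in which these settings are known to help. Leave the animal script as it is for animals, and make a water copy with the three new values.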